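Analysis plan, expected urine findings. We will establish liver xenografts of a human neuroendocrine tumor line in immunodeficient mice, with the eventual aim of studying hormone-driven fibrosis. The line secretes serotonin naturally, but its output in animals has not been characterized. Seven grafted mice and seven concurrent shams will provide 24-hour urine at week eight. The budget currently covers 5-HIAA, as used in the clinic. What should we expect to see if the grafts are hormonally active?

Active grafts may raise 5-HIAA, but we will not require that as proof of activity. In C57BL/6 mice with liver melanomas engineered to secrete serotonin, it can remain close to control values despite higher urinary serotonin and enlarged right heart valves. Results are mixed across labs, and our line may differ in serotonin output and metabolism. We will therefore treat a falsely reassuring 5-HIAA value as a risk, and use this cohort to check which marker responds.

Each collection will be assayed for serotonin, 5-HIAA and creatinine, which adds little cost. Spiked samples will establish whether serotonin is quantifiable. We will compare log(serotonin/creatinine) and log(5-HIAA/creatinine) between grafted mice and shams, reporting both as fold differences with confidence intervals. Any serotonin increase could partly reflect tumor burden.

A clear rise in 5-HIAA that repeats in the next cohort will keep it as our marker. Separation by serotonin alone will make serotonin the primary endpoint. If both are flat, we will measure serotonin in culture supernatant and right ventricular blood before calling the grafts inactive.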